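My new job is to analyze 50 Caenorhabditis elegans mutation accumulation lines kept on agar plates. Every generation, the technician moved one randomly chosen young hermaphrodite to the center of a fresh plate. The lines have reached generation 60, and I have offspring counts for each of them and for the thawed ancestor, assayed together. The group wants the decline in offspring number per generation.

These data arise as mutations pass down a chain of single founders. With microbes, each founder first grows into a colony, and always picking its center favors slower, more stress-tolerant cells than picking its edge. There I would resuspend the entire colony before transferring. Here, though, one random worm founded every generation, so there is no colony to sample unevenly and nothing to mix. I will proceed as usual: divide each line's mean count by the ancestor's, subtract from one, divide by 60, and report the average with its uncertainty.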